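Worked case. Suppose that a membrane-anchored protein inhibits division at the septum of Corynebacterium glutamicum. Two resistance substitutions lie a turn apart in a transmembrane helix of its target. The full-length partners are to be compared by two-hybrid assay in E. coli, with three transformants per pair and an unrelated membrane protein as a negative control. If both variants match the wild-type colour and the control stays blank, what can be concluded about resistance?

Indiscriminate sticking between membrane proteins is the standard objection, but the blank control argues against it.

The harder problem is the step from "no change in a model assay" to "no change in the organism". A reporter built from whole proteins can go on responding after a mutation has stopped one from gathering the other in their own cell. This is known for a Bacillus inhibitor and its target, without an established mechanism or any estimate of how common it is.

In the present case, the tempting conclusion is that inhibitor still occupies the septum and the target carries on regardless. If the assay behaves as it can for Bacillus, that would overstate binding and hide a simpler route to resistance. The resemblance justifies a check, but the plates alone support neither mechanism.

Helix substitutions may eliminate recruitment without changing full-length colour, so two further tests are needed. First, introduce each at the native locus, leaving no wild-type target, and determine the fraction of independently marked septa that contain fluorescent inhibitor. Confirm that the fusion is intact and comparably abundant. If it is rapidly degraded, delete the responsible protease in every strain compared. Second, if a stable inhibitor segment localizes by itself, repeat the binding assay with that segment. Lost localization and reduced segment binding, in mutants of normal length without inhibitor, would support resistance through impaired recruitment.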